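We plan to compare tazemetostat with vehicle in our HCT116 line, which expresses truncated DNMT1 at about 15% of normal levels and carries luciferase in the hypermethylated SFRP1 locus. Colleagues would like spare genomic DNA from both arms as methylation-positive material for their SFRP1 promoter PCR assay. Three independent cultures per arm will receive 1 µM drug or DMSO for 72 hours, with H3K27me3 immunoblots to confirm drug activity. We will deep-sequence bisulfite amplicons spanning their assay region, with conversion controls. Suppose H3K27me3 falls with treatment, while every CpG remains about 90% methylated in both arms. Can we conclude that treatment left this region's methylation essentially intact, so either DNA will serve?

Your line gives some reason to ask, because cells with so little DNMT1 have less maintenance capacity to spare and might lose methylation under a treatment that parental cells tolerate. However, tazemetostat inhibits EZH2 and has no expected direct action on DNMT1, and you will be measuring the outcome at the very CpGs your colleagues use. The fall in H3K27me3 excludes an inactive drug. Longer exposure might give a different result, but they will receive the DNA harvested at 72 hours.

The most plausible way for a real change to escape you is conversion of 5-methylcytosine to 5-hydroxymethylcytosine, since bisulfite reads both as methylated. Hydroxymethylation is generally scarce in proliferating cancer lines, though, and it is poorly maintained through replication. Extensive oxidation over several divisions should therefore also produce unmodified cytosines, which your steady 90% argues against. If their assay uses bisulfite, it will read the two marks just as yours does anyway.

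Incomplete conversion could inflate methylation, but your controls address that. Preferential amplification of methylated templates could shift the absolute percentage, although with ordinary methylation-independent primers it is unlikely to conceal a substantial loss at every CpG in three independent cultures. The luciferase insertion could make the two alleles differ, but your amplicons span their assay region and so should sample the templates they care about. Even a change in reporter expression would not undermine the methylation measured there.

Finally, 90% methylated DNA would be imperfect as a fully methylated calibration standard, and could give a faint signal in an unmethylated-specific reaction. Your colleagues have only asked for positive material, for which that level is ample.

So yes, on those results you can conclude that methylation across this region remained essentially intact under your treatment conditions. There is little risk in giving them DNA from either arm.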